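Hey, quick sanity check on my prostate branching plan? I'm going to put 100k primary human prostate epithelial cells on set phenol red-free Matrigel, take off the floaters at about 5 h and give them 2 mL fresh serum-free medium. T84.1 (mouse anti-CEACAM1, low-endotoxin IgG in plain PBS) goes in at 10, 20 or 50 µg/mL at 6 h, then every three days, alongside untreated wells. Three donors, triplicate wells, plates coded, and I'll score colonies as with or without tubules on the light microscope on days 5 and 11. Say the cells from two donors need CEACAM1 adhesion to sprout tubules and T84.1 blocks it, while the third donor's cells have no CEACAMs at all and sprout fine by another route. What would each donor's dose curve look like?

Your doses are roughly 67, 130 and 330 nM. Even the lowest supplies about 8 × 10¹³ antibodies in 2 mL, against perhaps 10¹⁰ to 10¹¹ CEACAM1 molecules, so binding and uptake shouldn't exhaust it between feeds. Binding takes minutes to hours, whereas sprouting takes days. If affinity is in the usual low nanomolar range, though, 10 µg/mL may already be near saturation.

Could mouse IgG itself impair sprouting? Your top dose is only 0.05 mg/mL, compared with roughly 10 mg/mL protein in Matrigel. The preparation is low in endotoxin and has no azide, and the cultures lack serum complement and immune effector cells, so appreciable nonspecific inhibition is unlikely. An isotype control would document that, but shouldn't change the prediction. Cross-reaction with other CEACAMs cannot affect your third donor, who has none.

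I'd expect the two dependent donors to show a lower fraction of tubule-bearing colonies than their untreated wells on both days, falling towards a plateau, possibly with most of the drop already present at 10 µg/mL. The third donor's curve should stay flat at its own untreated level.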